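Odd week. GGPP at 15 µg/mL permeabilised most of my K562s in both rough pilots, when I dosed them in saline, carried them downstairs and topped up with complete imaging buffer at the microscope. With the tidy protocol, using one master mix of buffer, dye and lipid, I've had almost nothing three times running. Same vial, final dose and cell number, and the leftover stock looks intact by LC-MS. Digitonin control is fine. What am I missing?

My best bet is the order of addition. Your pilots gave the cells lipid first and calcium second, with several minutes in plain saline on the walk downstairs. The master mix removed that step, which could matter in three ways.

- The complete buffer may be making GGPP unavailable. Its close relative FPP needs extracellular calcium to kill, yet can precipitate in calcium-containing buffer, and GGPP probably behaves similarly. Any BSA or serum will also bind it, while the stock still looks perfect by LC-MS. The fix is to give the cells GGPP in calcium-free saline for about 10 minutes, then add CaCl₂ to 2 mM.
- The effective dose was higher. If you topped up fivefold, the cells first saw 75 µg/mL, and amphiphiles often have steep thresholds. In that case, you simply need more.
- GGPP may be sticking to the tube while the dilute mix stands. Adding it last, straight onto the cells, avoids that.

To separate these, split one batch of washed cells six ways. Repeat the pilot exactly, repeat it without the walk, give 15 µg/mL in saline with and without calcium added at 10 minutes from a 100 mM stock, add 15 µg/mL directly to cells in complete buffer, and run the master mix. Match the timing, give each a vehicle control, and include dye from the start so you can look before and after topping up. Check the master mix for precipitate under the microscope.

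If the order is responsible, expect little dye entry in saline until calcium goes in. If delayed calcium works at 15 µg/mL and complete buffer doesn't, add back calcium, magnesium and any protein individually before the lipid to see which interferes. If only the two pilot versions work, suspect concentration and titrate from 15 to 100 µg/mL. If direct addition to complete buffer works, the loss happens while the mix stands. If only the carried sample dies, or its vehicle control does too, handling or temperature is contributing.

Meanwhile, the pilot makes a perfectly good protocol once you fix the saline volume, incubation time, temperature and final calcium. Just report the order of addition and the concentration during that first exposure as well as the final one.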